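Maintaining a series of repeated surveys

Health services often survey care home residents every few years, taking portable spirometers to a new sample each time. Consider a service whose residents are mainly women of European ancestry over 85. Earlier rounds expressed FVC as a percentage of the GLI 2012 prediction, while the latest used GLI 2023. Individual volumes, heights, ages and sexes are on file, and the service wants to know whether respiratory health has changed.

The ancestry mix of reference data varies with age. A pooled fit with one fixed weight per group can absorb that variation and stray beyond every group's curve. This apparently explains why GLI 2023 FVC exceeds the 2012 European value after about 78 in women and 91 in men of average height. Switching lowers scores there, mimicking deterioration between surveys. Recalculate every round as 100 × measured / predicted using GLI 2023, repeat with GLI 2012 Other, and report both if the trends disagree. Both references rest on sparse data at these ages.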